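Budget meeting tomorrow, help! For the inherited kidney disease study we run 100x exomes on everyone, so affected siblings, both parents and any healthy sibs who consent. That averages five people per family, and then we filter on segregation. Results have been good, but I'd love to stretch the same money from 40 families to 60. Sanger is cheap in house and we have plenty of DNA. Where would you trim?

I'd stop sequencing exomes on the healthy siblings and average three per family. That makes 180 exomes for 60 families against 200 now, leaving the cost of 20 for Sanger and extra recruitment. Healthy siblings mostly serve to exclude candidates, which Sanger does cheaply.

I'd choose whom to sequence by pedigree:

1. For likely recessive families, sequence two affected siblings and one parent, or just the siblings if there is consanguinity. Check phase and segregation in everyone else by Sanger.
2. For a single affected child, keep the full trio, because finding de novo variants needs both parents.
3. For dominant families, sequence the two or three most distantly related affected members, since they share fewer variants by chance.

Keep the 100x depth. Library preparation and capture costs don't fall with depth, so the saving is modest, and you would weaken copy number calling for genes such as HNF1B and NPHP1. Continue collecting DNA from everyone so you can add exomes in unsolved families, and be careful about excluding variants using young or unscreened siblings, as kidney disease can be silent.

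If you have time tonight, rerun a few solved families using only the people you would now sequence. Showing that the answer survives, and how many extra Sanger assays it takes, would make a persuasive slide.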